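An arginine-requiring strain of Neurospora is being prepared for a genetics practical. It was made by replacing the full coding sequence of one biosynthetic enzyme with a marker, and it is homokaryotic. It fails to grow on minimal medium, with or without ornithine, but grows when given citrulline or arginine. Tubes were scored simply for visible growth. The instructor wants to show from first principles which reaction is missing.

Begin with how a tube comes to be scored positive. Growth appears when the supply of end product exceeds some threshold. Each reaction contributes a rate of roughly v = kcat × E × S/(Km + S), where E is the amount of enzyme and S is its substrate concentration.

A supplement can therefore help in two ways. It can enter after the damaged reaction and bypass it, or it can enter earlier and raise S for an enzyme that is scarce but unsaturated. The second route confuses a low-threshold score. It explains why cholesterol can bring fly larvae with RNAi-weakened ecdysone synthesis through one molt, and why their rescue must be measured against ecdysone at the third instar.

In this fungus, every nucleus lacks the coding sequence. Thus E = 0, and v = 0 for any S. Only the bypass remains, so visible growth is an adequate score.

Order the compounds as ornithine, citrulline and arginine, and place the block just before the first that works. The missing reaction converts ornithine to citrulline and is catalyzed by ornithine carbamoyltransferase.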